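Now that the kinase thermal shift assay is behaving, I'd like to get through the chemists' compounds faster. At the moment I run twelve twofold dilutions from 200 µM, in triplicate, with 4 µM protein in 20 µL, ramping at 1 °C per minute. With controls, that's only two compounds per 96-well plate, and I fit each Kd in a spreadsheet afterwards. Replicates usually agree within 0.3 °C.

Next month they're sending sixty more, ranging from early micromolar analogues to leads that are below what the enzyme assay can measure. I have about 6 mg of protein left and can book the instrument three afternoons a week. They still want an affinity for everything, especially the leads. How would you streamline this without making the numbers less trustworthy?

I'd drop the triplicates and run six concentrations in single wells, twofold from 200 to 6.25 µM. Your replicates agree well enough for that, and points below the protein concentration mostly report stoichiometry. Fourteen compounds then fit on a plate, with six DMSO controls and a six-point reference titration, so all sixty take five plates.

Assuming a 40 kDa kinase, that uses about 1.5 mg before dead volume, whereas your current layout would need over 9 mg. At two plates an afternoon, the first pass takes a week. Before committing, refit some old data using only those six concentrations and one replicate. If the Kd values stay within about twofold, go ahead.

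Keep the ramp, volume and DMSO percentage unchanged, and save time by trimming the temperature range, leaving room for the leads' large shifts. Freeze the protein in single-use aliquots. Replace the spreadsheet with one script that accounts for ligand depletion and uses a common unfolding enthalpy. Tm normally keeps rising past saturation, so a simple binding hyperbola gives misleading values. Reserve two or three plates for repeating the leads and any poor fits from fresh dilutions, and check early plateaus for precipitation.

The leads need the most care. Thermal shifts can reach below your enzyme assay's limit, but large shifts mean a long extrapolation to 25 or 37 °C, and slow dissociation can break the equilibrium assumption. Check the conversion against five or six compounds with measurable enzyme Ki values, then send the best few leads for single-cycle SPR or a commercial competition binding assay, which takes little or none of your protein. Displacement ITC also works, but can cost several hundred micrograms per compound.

Give the chemists apparent Kd values with the uncertainty seen in that comparison, and treat differences under about threefold as ties. For any lead that won't fit, report its shift at a fixed concentration until the independent measurement arrives.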